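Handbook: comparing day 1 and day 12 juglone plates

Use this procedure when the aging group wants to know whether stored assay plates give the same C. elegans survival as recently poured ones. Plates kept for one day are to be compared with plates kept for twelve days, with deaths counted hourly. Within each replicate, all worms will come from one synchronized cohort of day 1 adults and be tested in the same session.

Survival reflects the dose a worm absorbs and its defenses. Juglone resistance rises before falling with worm age, with results differing between labs, so comparisons across worm ages need a pilot series. Here only the plates differ in age.

1. Split each cohort randomly between plate types, so both get worms with equivalent cuticles, feeding and defenses.
2. Score three biological replicates of 20 worms per type hourly, to capture cohort variation.
3. Compare the two types directly by repeated measures ANOVA, because each plate is counted repeatedly.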